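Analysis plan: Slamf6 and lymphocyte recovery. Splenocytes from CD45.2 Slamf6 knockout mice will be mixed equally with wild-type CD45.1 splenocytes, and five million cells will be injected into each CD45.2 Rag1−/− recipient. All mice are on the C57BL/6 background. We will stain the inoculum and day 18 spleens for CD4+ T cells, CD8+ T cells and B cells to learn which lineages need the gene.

Every experiment will include a second arm in which wild-type CD45.2 littermates replace the knockout donors, with competitor cells, hosts, sex, dose and harvest day matched. In these hosts, CD45.1 CD8+ cells can finish two- to tenfold ahead without any knockout, while CD4+ and B cells stay even. Neither the inoculum nor the other lineages can therefore supply the baseline.

For each recipient and lineage, we will calculate L = log2(harvest ratio/input ratio), expressing both ratios as CD45.2/CD45.1. The gene effect will be mean knockout L minus mean control L, reported with a confidence interval and with experiment as a block. This assumes that marker and gene effects multiply.

Because the bias is variable and thinly documented, our own controls will determine group sizes. We will confirm any effect by swapping markers, and claim altered expansion only after measuring absolute numbers, division and death. If the control arm is lost, a CD8+ skew will be reported as confounded with congenic background.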